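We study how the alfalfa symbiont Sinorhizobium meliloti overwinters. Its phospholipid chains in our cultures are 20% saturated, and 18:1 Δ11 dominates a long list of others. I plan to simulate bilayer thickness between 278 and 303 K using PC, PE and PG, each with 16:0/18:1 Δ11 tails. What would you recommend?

Thickness emerges from all the chains packing together, with minor ones helping to prevent order. Keeping only the leaders can therefore make a cold model too thick. First restore 20% saturation: within each headgroup, give 40% of molecules one saturated tail and the rest two kinked tails, retaining any measured cyclopropane share. Then try 18:1 Δ9 instead of Δ11, since a kink nearer mid-chain can replace the lost disorder. Evidence is mixed and may not transfer to rhizobia, so compare thickness, area and order with a full-composition model at several temperatures.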